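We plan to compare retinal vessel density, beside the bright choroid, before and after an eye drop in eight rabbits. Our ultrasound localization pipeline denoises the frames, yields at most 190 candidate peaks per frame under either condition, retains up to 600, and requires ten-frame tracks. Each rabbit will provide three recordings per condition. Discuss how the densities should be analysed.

**Model answer.** The analysis presupposes unbiased densities, so consider the retention limit. Rigid acceptance rules tend to shed unusual true cases, much as demanding full-length alignment loses sequencing reads from short RNAs. A detection cap can hide an entire retina, probably because brighter bubbles, clutter and noise exhaust it, which would call for uncapped reprocessing and better denoising.

That requires more candidates than places. Here the 190 counts every candidate peak, spurious ones included, and is far below 600, so the cap discards nothing.

Keep the pipeline. Average each rabbit's three recordings within each condition, and analyse the eight paired differences, reporting their mean and confidence interval.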